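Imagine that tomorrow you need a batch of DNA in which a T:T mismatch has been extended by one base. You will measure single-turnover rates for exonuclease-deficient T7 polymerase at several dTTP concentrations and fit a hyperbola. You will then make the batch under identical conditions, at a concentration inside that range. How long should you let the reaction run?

Now, you would have reason to worry if you were reading affinity from that curve. With the labelled enzyme at this mismatch, the midpoint is more than tenfold higher than the net Kd on a dideoxy primer, so a binding claim needs independent evidence.

But look at what we want. We are predicting a rate from rates measured under the same conditions, and Kd never enters. Calculate k = kmax[dTTP]/(Km + [dTTP]). The reaction approaches its endpoint as 1 − exp(−kt), so five time constants give about 99% completion. Incubate for 5/k, then quench.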